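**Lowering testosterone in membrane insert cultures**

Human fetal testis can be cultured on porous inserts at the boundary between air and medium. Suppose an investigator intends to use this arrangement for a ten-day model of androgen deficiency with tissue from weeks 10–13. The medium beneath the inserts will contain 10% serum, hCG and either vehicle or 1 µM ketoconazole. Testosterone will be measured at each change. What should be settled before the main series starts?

The main decision is whether hCG belongs in the base medium. It seems a faithful imitation of pregnancy, yet it can leave ketoconazole-treated explants without a clear testosterone deficit. Without added hCG, the drug does lower testosterone in human fetal testis cultured with serum. The evidence for masking is limited, its cause is unsettled, and outcomes vary from one laboratory to another, so both responses should be checked on the inserts themselves.

Allocate replicate fragments from each of three or more fetuses to four conditions: vehicle, ketoconazole, vehicle with hCG, and ketoconazole with hCG. Assay early and late collections individually, since pooling can conceal fading controls. Express each drug arm as a percentage reduction from the same fetus's vehicle arm in the same medium. Compare those percentages, because a difference in p-values may reflect nothing more than scatter.

If unstimulated controls fade, try a shorter culture or the lowest hCG dose that sustains them, then verify suppression again. Retain hCG if suppression is equally good or better with it. If it reduces suppression and controls secrete steadily without it, run the main series without hCG.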